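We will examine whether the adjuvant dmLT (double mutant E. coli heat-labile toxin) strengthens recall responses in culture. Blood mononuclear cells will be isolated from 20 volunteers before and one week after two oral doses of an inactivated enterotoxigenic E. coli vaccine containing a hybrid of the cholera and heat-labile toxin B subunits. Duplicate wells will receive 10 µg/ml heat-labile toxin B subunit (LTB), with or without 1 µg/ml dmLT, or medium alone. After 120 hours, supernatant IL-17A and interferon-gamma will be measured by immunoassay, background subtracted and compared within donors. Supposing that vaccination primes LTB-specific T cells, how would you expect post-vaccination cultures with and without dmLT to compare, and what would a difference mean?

Primed T cells should respond to LTB presented by monocytes and other cells in the culture, giving more cytokine after vaccination than before. dmLT retains a little of the parent toxin's ability to raise cAMP and encourages antigen-presenting cells to supply signals such as IL-1 and IL-23. These favour IL-17A, whereas cAMP tends to restrain interferon-gamma, so the two cytokines need not move together.

One concern is that dmLT contains LTB and could simply add antigen. However, 1 µg/ml contributes roughly 0.7 µg/ml of B subunit to the 10 already present, an increase of about 7% that is unlikely to explain a substantial rise. Its A subunit was absent from the vaccine, so should not recall vaccine-primed cells.

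Conversely, LTB could compete with dmLT for GM1 receptors, being in roughly fifteenfold molar excess. Added together, they should share binding, leaving dmLT a minority of sites. Because its action is enzymatic and uptake continues for five days, competition is more likely to reduce the effect than abolish it, although it would make a negative result less decisive.

dmLT might also induce cytokine independently of recall, which subtracting medium alone would not remove. The pre-vaccination cultures largely address this, since nonspecific stimulation should appear at both visits. A dmLT-only well would help, although it would itself contain some antigen.

Post-vaccination cultures with dmLT should therefore produce more IL-17A than those with LTB alone, with a smaller, inconsistent or absent gain in interferon-gamma. If the within-donor increment is larger after vaccination than before, it supports enhancement of vaccine-primed recall responses, skewed towards IL-17A. An equal increment at both visits would suggest nonspecific stimulation or pre-existing memory. The result would show adjuvant activity in culture, without establishing better priming or protection in people.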